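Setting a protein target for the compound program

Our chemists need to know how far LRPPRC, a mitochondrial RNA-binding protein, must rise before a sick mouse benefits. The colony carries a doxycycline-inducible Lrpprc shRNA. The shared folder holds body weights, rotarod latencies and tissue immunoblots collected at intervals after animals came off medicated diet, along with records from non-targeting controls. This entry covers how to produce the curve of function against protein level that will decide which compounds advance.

Build the curve from mice that stay on doxycycline. The drug inhibits mitochondrial translation and may burden deficient mice while sparing controls. The archived records could therefore credit a small protein gain with the benefit of drug relief, setting the target too low.

1. Recode the cDNA so the shRNA cannot silence it. Use an AAV that reaches the affected cells, and confirm that the cassette fits. This lets protein rise without a diet change.
2. Pilot several doses, working up to near-normal expression in target tissue. Always assay the heart, because a systemic dose sufficient for brain can cause lethal cardiac overexpression.
3. Once deficits appear, randomize mice, balanced for performance, to empty vector or the tolerated doses. Keep doxycycline identical throughout. This step matters most, since it prevents drug relief from explaining differences between arms.
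4. Include a withdrawal arm for comparison, medicated mice without knockdown for general drug effects, and uninduced transgenics as a healthy reference. Inject some healthy mice to reveal vector toxicity.
5. Record weight and rotarod for about twelve weeks. Sample nervous tissue, heart and muscle at baseline, in early recovery and at the end, because tissues can regain protein very unevenly. Add a downstream marker to assess function and neuron counts to assess permanent damage.
6. Plot improvement over empty vector against measured protein, and take the provisional target from that curve. Plot withdrawal separately. Gains seen only there, especially before protein rises, point toward a drug contribution.
7. If the vector fails, examine delivery, overexpression and earlier neuron loss, since any of these can hide a benefit.
8. Give doxycycline to mice made deficient by another method. Support for selective drug harm is thin and differs between labs, and small protein gains may truly suffice, so check before dismissing the archived curve.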